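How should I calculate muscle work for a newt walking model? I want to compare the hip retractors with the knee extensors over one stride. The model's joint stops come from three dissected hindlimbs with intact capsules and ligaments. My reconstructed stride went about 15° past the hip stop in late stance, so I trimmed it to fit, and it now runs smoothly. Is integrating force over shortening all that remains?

That integral is right, but undo the trimming first. It removes retractor shortening and could change your comparison. Real walking can pass dissected-joint limits by around 20°, while those limits can differ among animals by 40° or so.

Your best reference is a complete stride of living newt bone poses, preferably from biplanar X-ray video. Meanwhile, list each limb's endpoints and accompanying rotations, and check how densely and forcefully extension was sampled. Calculate the gap between your late-stance rotation matrix A and the closest measured matrix B as arccos((trace(AᵀB) − 1)/2). Then see how far each limb exceeds the other two, remembering that uniformly gentle handling won't show up there.

If your gap is of similar size, keep the original stride as a candidate, provided the bones neither overlap nor disarticulate. Compute work with the present stops and with wider ones, and report whether the muscle ranking changes.

Evidence for the size of this effect is sparse, so try several margins. Only recordings from live animals can confirm the stride.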